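In biology, "off" often means "low", and low can be plenty. Cells with disabled ORAI calcium channels can show no entry in a standard test, yet continue to produce calcium pulses. An influx too faint to measure probably sustains them, making the channels seem irrelevant.

Researchers timing protein transport in trypanosomes face something similar. They end radioactive labelling by flooding the parasites with unlabelled medium, but some lines go on making labelled protein, so transport appears sluggish. In both cases, an incomplete stop passes for a total one.

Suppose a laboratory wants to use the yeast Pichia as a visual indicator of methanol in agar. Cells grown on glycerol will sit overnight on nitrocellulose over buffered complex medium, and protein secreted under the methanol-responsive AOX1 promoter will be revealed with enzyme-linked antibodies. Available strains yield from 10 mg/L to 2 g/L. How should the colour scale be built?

The scale's pale end depends on another supposed stop, and any seepage into a sensitive detector will darken it. Off glycerol, the promoter probably seeps like those channels, while the stain responds as readily as the pulses. Methanol could be reported where none was added.

Indeed, a strong secretor can stain as intensely with none as with 1%, though the evidence is slender. Choose a weak secretor, for which the visible response lies around 0.05–0.2%. Calibrate across 0–1%, with close steps between 0.01 and 0.3%, house the methanol-free plates separately, and let a strain carrying an empty vector define the blank.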